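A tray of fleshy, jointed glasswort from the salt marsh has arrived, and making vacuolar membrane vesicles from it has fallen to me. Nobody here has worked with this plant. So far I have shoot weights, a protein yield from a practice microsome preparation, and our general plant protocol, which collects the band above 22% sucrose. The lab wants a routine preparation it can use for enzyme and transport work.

Our protocol assumes that tonoplast is the lightest membrane, and I cannot assume that for a glasswort. In Salicornia bigelovii shoots it lies at roughly 1.11–1.13 g/mL, or 26–31% sucrose by weight, and would mostly sink through our step. This is an estimate for a single species, with no proven cause, so I should measure where mine bands before choosing any layers.

First I will read the osmolality of the shoot sap and bring the homogenization buffer up to it with sucrose. I will fix the magnesium and EDTA concentrations for all runs, because ribosome retention shifts endoplasmic reticulum downward. Carbonate washes and urea are out, as we need closed vesicles with working pumps.

Next comes the run that decides everything. Microsomes go onto a continuous 20–45% gradient for around 14 hours at 100,000 × g and 4°C. I will divide it into a dozen equal portions, find the weight percent sucrose (w) of each by refractometry, and convert to g/mL at 20°C with 0.998 + 0.0038w + 0.000017w².

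Every portion gets probed for tonoplast V-ATPase, plasma membrane P-type H⁺-ATPase and thylakoid PsbA. If antibodies are unavailable, I can use bafilomycin-sensitive ATPase, vanadate-sensitive ATPase and chlorophyll, respectively. Deeper fractions risk more contamination, so I will follow mitochondria and endoplasmic reticulum too.

Then I will plot both activity per milligram and percentage of total tonoplast marker. A clean-looking top band could contain very little of what I loaded.

For the routine version, I will put one step just below the peak's density and another just above it. A peak spanning 27–30%, for example, would suggest 25% over 32%, with the product at their boundary. I will save the top band and pellet until they have been assayed.

Finally, I will confirm that the vesicles are sealed and active by looking for bafilomycin-sensitive fluorescence quenching that disappears on adding ammonium.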